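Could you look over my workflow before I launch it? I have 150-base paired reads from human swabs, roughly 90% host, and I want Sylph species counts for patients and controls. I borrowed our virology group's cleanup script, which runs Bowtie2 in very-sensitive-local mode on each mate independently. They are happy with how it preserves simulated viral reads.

Preserving viral reads does not guarantee preserving bacterial species counts. That script can leave roughly a third of your richness while overall composition hardly changes, because mostly scarce species vanish. The evidence is nasal only, so check your own material.

Run each sample against T2T-CHM13 twice, once with the script and once with default end-to-end settings. Keep pairs whose mates both survive, and use identical Sylph settings. Your fractional loss is 1 − (script count / default count). Lost calls could be real or spurious, so present the patient comparison both ways.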